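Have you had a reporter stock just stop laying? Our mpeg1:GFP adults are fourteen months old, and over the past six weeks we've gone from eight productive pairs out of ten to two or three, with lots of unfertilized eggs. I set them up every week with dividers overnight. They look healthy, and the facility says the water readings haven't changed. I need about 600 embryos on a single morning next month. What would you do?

Age is the likeliest cause, with weekly spawning possibly adding to it. Fertility often slips in the second year, and unfertilized eggs make me suspect the males first. This week, cross about five reporter males to young wild-type females and five reporter females to young wild-type males, alongside wild-type pairs. Score laying and fertilization separately. If the wild types also fail, check for light at night, temperature swings or a feed change.

Then rest the fish for two weeks with extra brine shrimp or rotifers. For the big morning, outcross whichever sex performed better to proven wild types aged four to nine months. I'd set up 20 pairs, since half laying 100 good embryos each gives about 1,000. If your reporters are heterozygous and all 600 must be GFP-positive, set up 30 to 35, or as many as you have. Pull the dividers at lights-on in fresh water, with the inserts tilted to make a shallow end.

As a fallback, ask the facility to have IVF ready that morning, or borrow younger carriers. Raise replacements from the test crosses now, as they'll need about three months before they breed.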